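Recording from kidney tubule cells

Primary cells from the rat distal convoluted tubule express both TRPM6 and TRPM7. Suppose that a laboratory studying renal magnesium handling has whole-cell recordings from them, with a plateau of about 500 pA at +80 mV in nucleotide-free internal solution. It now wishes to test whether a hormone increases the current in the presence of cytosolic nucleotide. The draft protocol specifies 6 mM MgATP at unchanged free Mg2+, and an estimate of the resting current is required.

The estimate should come from a native dose-response curve. Carrying over 500 pA would assume the MgATP insensitivity reported for overexpressed heteromers, whereas endogenous TRPM6 gives only about twofold protection. In mouse trophoblast stem cells, the IC50 is near 3.2 mM with TRPM6 and 1.5 mM without it. Holding free Mg2+ constant does not prevent this inhibition.

Calculate I = I0 / (1 + ([MgATP]/IC50)^h), starting with an IC50 of 3.2 mM and h of 1.8. About 30% remains at 5 mM and about 25% at 6 mM, so the draft protocol predicts only 120 pA. If the question is whether the hormone relieves inhibition, 3 mM is a better choice. It lies within the cytosolic range and leaves about half the current, with room for an increase.

These constants are only starting estimates for rat kidney, and inhibition will be stronger if TRPM6 is scarce in culture. Interleave nucleotide-free and candidate solutions, compare the plateaus at around 400 seconds, and fit a new curve if the ratio disagrees. Base cell numbers on recordings in the solution finally chosen.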